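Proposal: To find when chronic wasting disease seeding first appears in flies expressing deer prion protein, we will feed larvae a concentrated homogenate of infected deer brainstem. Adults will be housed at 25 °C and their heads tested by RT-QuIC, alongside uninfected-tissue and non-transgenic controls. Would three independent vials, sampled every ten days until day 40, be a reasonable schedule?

Review: A schedule built on one readout is useful only if that readout responds to the material supplied. Otherwise every time point is blank. This happens with infected blood, which hastens these flies' climbing decline and death without detectable seeding, possibly through scarcity or different propagation of its prions.

The inoculum here, however, is concentrated brain, the very material for which fly RT-QuIC works. The schedule is reasonable, and will bracket first detection to about ten days. Pool heads within each vial, count vials as the replicates, and run the controls at every age. Proceed with RT-QuIC as the endpoint.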